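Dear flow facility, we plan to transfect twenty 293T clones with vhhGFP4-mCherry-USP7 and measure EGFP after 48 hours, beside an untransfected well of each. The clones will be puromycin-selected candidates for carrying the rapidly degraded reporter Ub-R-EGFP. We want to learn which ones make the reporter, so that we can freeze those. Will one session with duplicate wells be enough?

You are comparing a whole fusion with its absence, which lumps together what the enzyme catalyses and what it does merely by sitting on its target. That misleads whenever the signal is credited to catalysis. Held by this tight nanobody, even dead USP7 stabilizes the reporter almost fully, so an inhibitor assay would need a weaker tether.

You, however, ask only whether a clone makes reporter. Whichever way the fusion protects it, EGFP can accumulate only where it is being made.

One session will do, with your construct as it is. Bring the duplicates, gate on mCherry-positive cells, and freeze the clones that turn clearly greener than their untransfected partners.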